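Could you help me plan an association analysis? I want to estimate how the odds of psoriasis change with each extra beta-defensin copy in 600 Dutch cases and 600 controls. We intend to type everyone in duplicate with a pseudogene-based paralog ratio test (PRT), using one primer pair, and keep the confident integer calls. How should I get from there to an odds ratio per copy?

Secure the counts before fitting anything. Your PRT counts only copies that amplify, and a primer-site variant can hide one. The resulting integer passes confidence filters and agrees in duplicate. For one pseudogene-based beta-defensin PRT in Europeans, about a tenth of calls are low. Undercounts and rejected calls both concentrate at high copy numbers, distorting the scale on which your odds ratio depends.

1. Type cases and controls by multiplex ligation-dependent probe amplification (MLPA), with 10 cluster probes and 25 single-copy reference probes. This recovers the missed copy, though you must budget more money, time and DNA.
2. Mix cases and controls in batches of 30–50, alongside reference DNAs of 2, 4, 6 and 8 copies.
3. Cluster the results at a likelihood threshold of 0.6.
4. List any sample with only a PRT result as, for example, "4 detected, 5 not excluded". Do not adjust it upwards on a guess.

Then fit a logistic regression of disease status on the MLPA counts, and exponentiate the slope for your odds ratio per copy.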